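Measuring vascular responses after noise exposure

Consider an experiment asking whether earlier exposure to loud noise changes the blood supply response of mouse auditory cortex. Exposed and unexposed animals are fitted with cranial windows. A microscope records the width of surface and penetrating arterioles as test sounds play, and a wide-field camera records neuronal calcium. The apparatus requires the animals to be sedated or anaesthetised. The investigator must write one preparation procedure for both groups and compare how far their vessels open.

A quick experiment using the customary calcium imaging sedative, chlorprothixene, may wrongly find the groups alike. The drug can suppress nearly all evoked dilation, possibly by blocking alpha-1 adrenergic receptors on smooth muscle. Wide-field neuronal signals remain close to normal, so the preparation seems sound.

Isoflurane is often avoided as a vasodilator, but dose matters. Near 1%, it barely widens resting vessels, and evoked dilation is slower yet retained or enhanced. Responses reportedly decline beyond about 1.5%.

The investigator should therefore give both groups about 1% isoflurane after a brief induction, with no chlorprothixene beforehand. Once diameters are stable, 2 seconds of 80 dB white noise is a suitable first stimulus. Anaesthetised pilot recordings determine the peak window and trial interval. For vessels matched in size and depth, trial-averaged dilation is 100 × (peak − baseline) / baseline, reported with resting diameter and timing.

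This guidance rests on little evidence, and laboratories differ. Verify that unexposed animals respond well above silent-trial variation. Because isoflurane also alters neuronal activity, questions about normal coupling require awake imaging.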